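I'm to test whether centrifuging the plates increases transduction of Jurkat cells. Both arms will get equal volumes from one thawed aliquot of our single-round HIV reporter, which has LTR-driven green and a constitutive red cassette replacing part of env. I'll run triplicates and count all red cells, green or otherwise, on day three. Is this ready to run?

Variation between stocks is the obvious worry, but one aliquot serves both arms.

What catches my eye is a replacement inside a region with several jobs, where removing one function can damage others. This cassette lies between the tat/rev coding exons, so it can deplete Tat and Rev and make cells look latent. Reports are mixed, and for latency work I'd check tat/rev RNA against the parent. I'd also choose a cassette beyond the second exons, giving up Nef, and match total infection, since latency falls with rising inoculum.

To mislead me, though, that shortage must affect what I score. Red has its own promoter and needs neither protein. A cell that loses green still counts as transduced, and both arms use the same construct. I'll run it as written.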